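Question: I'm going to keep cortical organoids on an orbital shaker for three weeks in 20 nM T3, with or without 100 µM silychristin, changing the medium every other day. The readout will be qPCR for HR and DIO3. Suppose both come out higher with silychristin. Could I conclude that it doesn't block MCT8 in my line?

Best answer: You'd be using an event in the nucleus to rule on an event at the membrane. When other entry routes, metabolism and regulation lie between target and readout, a working inhibitor needn't move the readout the obvious way.

HR and DIO3 are such readouts. Under chronic, high-dose conditions like yours, they can rise above T3 alone even while silychristin cuts the tissue's hormone consumption. Blocking deiodinases raises them too. LAT1 and LAT2 may admit enough T3 to keep signalling going, but the increase is unexplained. You could end up dismissing an inhibitor that worked.

So no: blockade doesn't require lower expression. Add organoid-free T3 wells, collect medium 48 hours after the last complete change, and calculate depletion as 1 − (T3 with organoids / T3 without). Look for a clear drop from the roughly 80% typical of T3 alone, with no tissue loss to account for it. For mechanism, include a 30 µM iopanoic acid plus T3 group and measure 3,3′-T2 and 3′-T1 by LC-MS/MS. Reduced depletion with T2 / (T2 + T1) unchanged suggests a transport block, whereas a share above about 90% suggests inhibited deiodination.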